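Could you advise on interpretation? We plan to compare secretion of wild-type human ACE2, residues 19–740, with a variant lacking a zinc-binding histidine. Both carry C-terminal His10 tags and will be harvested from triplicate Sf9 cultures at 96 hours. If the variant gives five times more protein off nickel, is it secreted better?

Your samples incubate for days, and only one contains working enzyme. Wherever reactions continue before measurement, the starting material dwindles, sometimes unequally. The cofactor NADP can even seem to rise when it falls, probably because extracts from different groups decay differently.

Here, wild type would be undercounted, and you could mistake tag survival for better secretion. Active ACE2 is a carboxypeptidase that probably clips off its own tag in culture, so it escapes nickel despite normal secretion.

Compare unpurified supernatants by anti-ACE2 blot, with anti-His alongside. Equal ACE2 but weaker His in wild type would indicate tag loss. For a purified blotting standard, use the pocket-blocking mutant T371W, which keeps its tag and gives about 10 mg/L. Protection with EDTA gives 1 mg/L or less.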